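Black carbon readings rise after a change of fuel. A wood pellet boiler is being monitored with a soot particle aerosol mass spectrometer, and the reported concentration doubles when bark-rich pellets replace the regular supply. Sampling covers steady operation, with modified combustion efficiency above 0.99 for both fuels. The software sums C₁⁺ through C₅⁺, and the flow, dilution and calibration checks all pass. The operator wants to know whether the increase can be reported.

The usual C₁⁺–C₅⁺ sum has a flaw in smoldering smoke, at combustion efficiencies near 0.8. There the laser probably chars organics, creating excess C₅⁺ and larger ions, so only C₁⁺–C₄⁺ should be counted. An efficiency above 0.99 shows that this boiler is flaming on both fuels, so that concern does not apply.

Keep the existing sum, including its routine C₁⁺ correction. Divide it by the product of collection efficiency and a relative ionization efficiency based on the same five ions, and report the increase with its normal uncertainty.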